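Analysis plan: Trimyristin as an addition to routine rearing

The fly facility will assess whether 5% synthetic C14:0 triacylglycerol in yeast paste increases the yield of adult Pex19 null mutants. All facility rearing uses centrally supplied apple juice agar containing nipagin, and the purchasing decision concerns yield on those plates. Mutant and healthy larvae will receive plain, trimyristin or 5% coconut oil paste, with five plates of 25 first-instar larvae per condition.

Nipagin conceals the benefit of synthetic C12:0 and C14:0 triacylglycerols in these mutants, so it must be omitted when the aim is to learn whether those fats can rescue at all. Our aim is to measure yield on the facility's own medium. A benefit that appears only on other agar would supply no extra flies here, and the standard plates are therefore the correct ones.

The outcome will be the proportion of larvae reaching adulthood, with the plate as the unit of analysis. The primary estimate will be the difference in mean survival between mutants given trimyristin and mutants given plain paste, with a 95% confidence interval. The coconut oil group will show whether the batch responds to an effective diet. The healthy groups will be examined for losses caused by the preparation.

The report will specify the medium and confine its conclusion to it. If the oil rescues and trimyristin gives no useful gain, we will accept that answer and will not purchase trimyristin for routine rearing.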